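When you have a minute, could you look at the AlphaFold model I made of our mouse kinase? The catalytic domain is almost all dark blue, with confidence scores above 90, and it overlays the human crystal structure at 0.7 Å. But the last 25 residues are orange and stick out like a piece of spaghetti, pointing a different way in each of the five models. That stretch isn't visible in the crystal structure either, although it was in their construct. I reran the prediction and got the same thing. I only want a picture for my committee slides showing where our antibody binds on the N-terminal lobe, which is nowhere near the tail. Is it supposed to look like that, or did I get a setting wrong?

Yes, it's supposed to look like that, and nothing suggests a wrong setting. Orange means very low confidence, and AlphaFold typically draws such stretches as spaghetti pointing in arbitrary directions. Since those residues are also invisible in the crystal structure, the tail is very probably disordered. Your catalytic domain is an excellent match, so there's no need to rerun it.

For the slide, open the top-ranked model in ChimeraX or PyMOL, colour it light grey and highlight the epitope in one bright colour, with the N-terminal lobe at the top. A semi-transparent surface helps show that the site is exposed. Hide the tail and caption it "AlphaFold model, 25 low-confidence C-terminal residues omitted".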